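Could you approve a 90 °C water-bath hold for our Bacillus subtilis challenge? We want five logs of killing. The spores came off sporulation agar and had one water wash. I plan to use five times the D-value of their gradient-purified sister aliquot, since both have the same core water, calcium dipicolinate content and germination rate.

Measure the hold on the once-washed stock first. Lightly washed spores, particularly from agar, withstand wet heat longer than purified ones even when those three properties agree, so your calculation probably falls short. No general correction factor exists.

Heat that stock at 90 °C in your challenge liquid, count survivors over time, and read where the log surviving fraction reaches −5, since the curve may bend. Add warm-up time and a batch margin, then verify at the coldest position with the same stock. Remeasure whenever the washing changes.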